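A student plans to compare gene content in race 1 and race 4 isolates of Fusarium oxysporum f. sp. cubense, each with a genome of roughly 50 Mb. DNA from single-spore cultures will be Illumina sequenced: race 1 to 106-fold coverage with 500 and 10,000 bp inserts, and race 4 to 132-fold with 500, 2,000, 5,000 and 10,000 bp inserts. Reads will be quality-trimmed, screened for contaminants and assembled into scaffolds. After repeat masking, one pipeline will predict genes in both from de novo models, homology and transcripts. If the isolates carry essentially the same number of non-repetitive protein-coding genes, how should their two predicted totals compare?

A predicted gene total depends on how much of the gene-containing sequence is assembled and how it is annotated. Both isolates go through the same masking and prediction pipeline, so the main question is whether the race 1 assembly, built from two libraries instead of four, could omit enough DNA to appear short of genes.

For that to happen, substantial amounts of unique sequence would have to go unread or unassembled. At 106-fold and 132-fold coverage, both genomes are sampled far beyond the depth needed to recover nearly all such sequence. Both also have the 500 bp library that builds most contigs and the 10,000 bp library that links them across repeats. The extra 2,000 and 5,000 bp libraries mainly improve ordering and gap bridging, so race 4 may have longer scaffolds without containing many more genes.

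The DNA that short-read assemblies omit or collapse is mostly repetitive, including transposon-rich parts of Fusarium accessory chromosomes. This can affect assembly length, but repeats are excluded from the count here. Fungal genes are compact, typically about 1.5 to 2 kb, so only a small share will be split or lost at contig ends.

The two predicted totals should therefore be nearly the same, probably within a few percent, with the small difference reflecting ordinary assembly and annotation noise.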